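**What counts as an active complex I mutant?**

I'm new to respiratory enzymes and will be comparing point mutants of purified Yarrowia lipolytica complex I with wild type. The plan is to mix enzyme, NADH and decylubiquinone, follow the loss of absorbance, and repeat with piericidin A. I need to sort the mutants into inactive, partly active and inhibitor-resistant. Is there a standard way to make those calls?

Use deamino-NADH (dNADH) as your substrate, with and without piericidin A, however pure the enzyme looks.

Yarrowia also makes NDH2, an alternative NADH dehydrogenase that can come through both nickel-affinity and size-exclusion steps. The amount differs widely from batch to batch, and even preparations that look uniform on native gels can contain it. It reduces decylubiquinone with NADH and barely responds to piericidin, so your plan could file an inactive mutant under "resistant". NDH2 handles dNADH poorly while complex I oxidizes it readily, so the swap gets rid of most of that rate.

Use 0.5 µg/mL enzyme at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone. Add 200 µM dNADH, with or without 1 µM piericidin A, and record A340 minus A380 (ε = 4.81 mM⁻¹ cm⁻¹).

Take inhibited wild type as your floor. Score mutants at that floor as inactive and those with an inhibitable rate above it as active. Reserve follow-up on resistance or flavin-site side reactions for mutants whose inhibited dNADH rate stays above it.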